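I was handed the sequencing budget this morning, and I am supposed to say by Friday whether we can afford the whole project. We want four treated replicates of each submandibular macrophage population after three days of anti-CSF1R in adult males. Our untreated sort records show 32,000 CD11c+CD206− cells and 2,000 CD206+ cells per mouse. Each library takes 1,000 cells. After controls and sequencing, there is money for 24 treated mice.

My answer depends on how many cells of each kind survive, and I have neither number. Both need CSF1R during development, but that does not settle their response to three days of antibody. I expect few CD11c+ survivors. Other labs' CD206+ results run from relative sparing to marked loss, with no established cause, so I must check ours.

I will cost the bad case first, assuming 0.05 retention for both. That leaves 1,600 and 100 cells per mouse. With a 1.5-fold margin, I need 1,500, so the CD206+ cells demand fifteen mice per replicate, or sixty overall. We cannot afford that.

If CD206+ retention were 0.5, I would need two per replicate, or eight overall. That one unknown decides the project.

I will propose spending four treated mice on a pilot with isotype partners, counting both subsets per gland and checking IBA1/CD206 sections for unextracted cells. That leaves five mice per replicate, so each must yield at least 300 cells of each subset, meaning CD206+ retention of 0.15. On Friday, I will recommend making approval conditional on those counts.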